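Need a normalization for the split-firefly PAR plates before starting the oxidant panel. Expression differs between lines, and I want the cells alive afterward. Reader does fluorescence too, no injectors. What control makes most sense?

Use a co-expressed fluorescent protein such as mCherry, ideally on the same transcript as the sensor through a 2A peptide or IRES. It tracks expression and cell number without injectors or lysis. Read it at about 580 nm excitation and 615 nm emission before treatment, in phenol red-free medium, subtracting each line's parental background. Check first that it's detectable in your white plates.

If the lines are already made, skip the recloning and normalize each well to its own baseline. Equilibrate with 150 µg/mL luciferin for about 20 minutes, read, add oxidant by multichannel, and read repeatedly, correcting for drift with vehicle wells. That works well for comparing induction, but hides differences in basal PAR.

Renilla with a live-cell substrate is an option if fluorescence is too dim, though it needs spectral separation or sister wells, and oxidants can raise its substrate background. Live-cell viability dyes only correct for cell number.

Whichever you choose, also run the panel on a matched nonbinding sensor (R163A for RNF146 WWE) or, failing that, intact firefly luciferase. Oxidants can deplete ATP or inhibit the enzyme, and neither mCherry nor a baseline corrects for that. A rising sensor with a flat mutant indicates PAR, while doses that dim the control are likely to underestimate it. Peroxide can suppress the signal above roughly 50 µM, though your limit may differ, so titrate each oxidant in each line (twofold steps from about 3 to 200 µM for peroxide) and stay on the rising part of the curve.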